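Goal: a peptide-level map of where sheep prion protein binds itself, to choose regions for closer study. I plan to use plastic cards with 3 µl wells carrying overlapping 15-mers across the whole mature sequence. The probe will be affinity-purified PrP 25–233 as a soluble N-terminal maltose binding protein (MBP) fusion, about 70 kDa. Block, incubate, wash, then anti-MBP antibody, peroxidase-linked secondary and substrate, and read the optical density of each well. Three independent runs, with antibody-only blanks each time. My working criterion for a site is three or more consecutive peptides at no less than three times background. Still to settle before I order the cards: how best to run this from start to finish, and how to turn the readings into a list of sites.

Your antibody-only blanks won't reveal peptides that bind MBP itself. To create a false site, though, this soluble, generally unsticky tag would have to triple the background across three consecutive peptides. That is unlikely, and an equimolar MBP-only card will check it cheaply. Probe aggregates could also exaggerate weak binding, so spin the fusion just before use and check it once by size exclusion.

The plan is sound. Order 15-mers offset by one or two residues, with a few scrambled controls. Titrate the probe on a pilot card, starting at roughly 1–10 µg/ml, and choose a concentration that leaves peaks unsaturated. Block with an unrelated protein plus Tween, incubate in a humid chamber so the wells cannot dry, and keep washes and development times fixed.

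For each card, define background as the median of the clearly nonbinding wells, and divide the readings by it. Exclude peptides that light up in either control, then apply your three-peptide, threefold rule, keeping sites found in at least two runs and prioritising those in all three. Report each site's span, shared core and peak ratio. Group the octarepeat hits, since they share sequence, and treat the list as candidate linear binding regions for soluble-peptide competition.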